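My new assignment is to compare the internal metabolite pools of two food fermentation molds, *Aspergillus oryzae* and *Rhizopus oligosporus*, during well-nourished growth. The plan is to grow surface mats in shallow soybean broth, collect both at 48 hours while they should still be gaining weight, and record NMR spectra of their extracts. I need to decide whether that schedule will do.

Weight gain won't tell me they are well nourished. Some *Phytophthora* and *Pythium* mats in shallow rye broth keep growing with almost no free amino acids left, having used half by just 20% coverage. My molds are true fungi, so I can't borrow those numbers, but unequal depletion could masquerade as a species difference here too. I'll measure free amino acids in deproteinized spent and uninoculated broth, moving harvests earlier if needed until both molds leave similar levels, around half or more. Then I'll assay every culture and reject the overly depleted ones.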